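Why would more reagent give less product? I've been reading about converting ketones in natural organic matter to amines, so that a mass spectrometer can pick them out. Conversion is best at a middling dose and drops with a big excess, and the reason is unknown. What I take from it is that I can't assume a plateau.

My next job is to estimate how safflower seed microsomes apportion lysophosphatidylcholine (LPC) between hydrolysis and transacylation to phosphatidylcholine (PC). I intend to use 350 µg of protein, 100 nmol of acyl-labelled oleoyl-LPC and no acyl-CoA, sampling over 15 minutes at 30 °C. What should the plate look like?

I'm assuming a plateau myself, with one big dose that could be on the downhill side. My reagent is LPC and my amine is PC. At roughly 14 nmol/mg, the membranes bring only 4.9 nmol, so I'd be adding twenty times as much. The ketone chemistry can't tell me where the label would go, but the little that's known about safflower says mainly into free fatty acid, also without explanation. I could mistake that for the membranes' normal preference.

I'll measure this batch's LPC first, by gas chromatography of the isolated band, and add the same amount or slightly less, probably 4 nmol. Transacylation should then predominate. I'll count diacylglycerol with PC, its likely parent, since leaving it out could lose a third of that route's label. For absolute amounts, I'll multiply stock specific activity by added/(added + endogenous), about 0.45.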